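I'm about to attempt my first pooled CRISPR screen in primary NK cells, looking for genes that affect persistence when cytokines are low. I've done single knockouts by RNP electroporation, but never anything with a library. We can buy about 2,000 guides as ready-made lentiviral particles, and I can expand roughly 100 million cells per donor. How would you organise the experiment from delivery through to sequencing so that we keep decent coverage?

I'd deliver the guides by lentivirus, electroporate Cas9 protein a few days later, and keep at least 500 cells per guide at every step, ideally 1,000. That means 2 million guide-positive cells per sample, which your expansion easily supports. Run three or four donors separately.

Before ordering, check the envelope, because VSV-G transduces NK cells poorly and baboon envelope usually does much better. Ask for a sortable marker, four to six guides per gene, about 100 non-targeting or intergenic controls, and positive controls such as CISH (should enrich) and IL2RB (should deplete).

Pilot the virus dose on NK cells, comparing RetroNectin and spinoculation against 24 hours in medium thickened with methylcellulose to about 3 centipoise (check with a viscometer, as thicker is not better). Thickening can raise baboon envelope transduction severalfold without other enhancers, possibly by prolonging receptor contact, so your library goes further. It barely helps VSV-G, whose receptor is scarce on NK cells. It is unproven at screening scale, so pilot in your intended vessel.

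Test editing with a CD45 guide in the same backbone, aiming for at least 70% loss among transduced cells. If protein works poorly, try Cas9 mRNA. Also titrate IL-15, starting around 0.1 to 1 ng/mL, to find a dose leaving roughly 30 to 50% of cells after two weeks.

For the screen, transduce 30 million cells around day five to seven of expansion, using whichever method needed less virus. Aim for 20 to 30% positive, so most carry one guide. That gives at least 6 million transduced cells, enough to lose half at electroporation. Deliver Cas9 two or three days later with your usual programme, allow five to seven days in full cytokine, and sort for the marker.

Once you have enough cells, freeze a baseline pellet of 3 million, wash thoroughly, and split into feeder-free low and normal cytokine arms for 14 days. Start the low arm with about 10 million so that enough survive, and remove dead cells before harvesting.

Amplify at least 13 µg of genomic DNA per sample, equivalent to 2 million cells, across parallel PCRs. Using only a small aliquot here throws your coverage away. Sequence 2 million reads per sample and analyse with MAGeCK, paired by donor. Comparing low against normal cytokine separates persistence from general fitness, and you can then confirm hits with your RNP method.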